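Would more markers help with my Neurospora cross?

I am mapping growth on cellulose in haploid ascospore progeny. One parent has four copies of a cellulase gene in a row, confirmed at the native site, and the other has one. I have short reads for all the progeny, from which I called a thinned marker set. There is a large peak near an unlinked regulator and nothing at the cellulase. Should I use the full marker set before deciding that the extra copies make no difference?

More markers will only tell you more precisely who supplied the region. Tandem arrays can contract or expand without changing their flanks, so some of your supposed four-copy progeny could have one or two, flattening a real peak.

Use your reads to count copies in every phenotyped isolate: divide mean deduplicated coverage of the repeat unit by coverage of single-copy flanks. Plot the result by haplotype. There is little evidence on how common such changes are, and if the counts match the parents, your scan already tests the average effect.

Otherwise, regress growth on measured copies separately for each regulator allele, reporting both slopes with confidence intervals. Extra cellulase copies might help in only one background, so check that both contain low and high counts. Try copies as categories to detect saturation, and repeat among carriers of the four-copy parent's haplotype to separate dosage from neighboring variants.

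Confirm with otherwise identical clones, recounted during the assay, including a single-copy clone in the responsive background. Until you have counts, write only "no haplotype effect was detected."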